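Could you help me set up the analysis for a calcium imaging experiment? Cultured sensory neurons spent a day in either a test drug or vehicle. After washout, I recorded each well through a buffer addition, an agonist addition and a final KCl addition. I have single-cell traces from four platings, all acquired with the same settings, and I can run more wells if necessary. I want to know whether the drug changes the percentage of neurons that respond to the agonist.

The choice that matters most is the responder cutoff. Adding liquid stimulates neurons mechanically, and a drug that raises excitability can make them respond to buffer. If about a tenth do, the buffer mean plus three standard deviations reaches the size of a full response. Agonist responders are then missed, and sensitization can vanish or appear reversed. Sharing that cutoff across groups only spreads the error, so give it an upper limit.

1. Take about 10 seconds of baseline and 35 seconds of response for each addition. Confirm that pipetting was identical and that signals recovered in between.
2. Calculate every cell's ΔF for each addition as the smoothed peak minus the baseline just before it.
3. Before comparing groups, pool the vehicle wells' buffer responses across platings. Fix one ceiling, C, above their noise and below clear agonist or KCl responses.
4. Using all cells in each well, calculate cutoff = min(mean(ΔF_buffer) + 3 × SD(ΔF_buffer), C). Quiet wells keep a cutoff suited to their own noise, while reactive wells stop at C.
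5. Report the percentage whose agonist ΔF exceeds their well's cutoff.
6. Separately report the percentage whose buffer ΔF exceeds C, as your measure of mechanical sensitivity.

Next, plot buffer responses and uncapped cutoffs by treatment. A tail of large responses and frequent capping in drug wells suggest real activity. Mechanical responders can inflate the agonist count, so repeat the comparison in buffer-negative cells, remembering that they are a selected population, and confirm specificity with a receptor antagonist.

Support for this formula comes from one culture system, so check that your conclusion survives plausible changes in C. The ceiling can create false positives in technically noisy wells, and you should not use it if noise and real responses overlap heavily.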